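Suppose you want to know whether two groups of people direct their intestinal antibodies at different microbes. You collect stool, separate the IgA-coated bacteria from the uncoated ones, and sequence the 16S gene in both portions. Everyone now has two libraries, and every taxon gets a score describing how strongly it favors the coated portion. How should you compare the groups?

Before you subsample anything, divide each person's IgA+ read total by their IgA− total and take the base-two logarithm. Keep that number, because cutting libraries to a common size does not necessarily erase its influence on your scores. It can imitate a group difference or conceal one. How large is the effect? That isn't established, so test the ratio against your own score profiles with PERMANOVA. Then enter it beside group and batch in every taxon's regression, and show both adjusted and unadjusted answers. Remember that regression can only help when the groups' ratios overlap.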